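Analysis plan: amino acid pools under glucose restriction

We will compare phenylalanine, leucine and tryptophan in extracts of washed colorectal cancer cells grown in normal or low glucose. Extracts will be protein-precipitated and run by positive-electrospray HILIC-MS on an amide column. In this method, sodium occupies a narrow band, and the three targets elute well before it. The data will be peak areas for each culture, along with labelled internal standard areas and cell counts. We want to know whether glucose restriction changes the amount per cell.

Preparation will consist of precipitation alone. Desalting earns its place in human plasma, where the sodium band strongly suppresses ionization. There, cation-exchange cleanup lowers the sodium cluster peak more than tenfold and improves most protonated signals. It also enlarges the [M+2Na−H]⁺ peaks of most amino acids eluting after sodium, so removal has to be judged from the cluster.

Our samples are cancer cell extracts with a narrow sodium band, and none of the targets co-elutes with it. A cartridge would offer little relief from suppression, while adding handling and early-eluting plasticizers. The analysis will therefore proceed in the ordinary way.

1. We will add labelled standards, precipitate with cold acetonitrile, centrifuge and collect the supernatant.
2. We will inject the extracts in random order, together with calibrators and an extraction blank.
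3. We will divide each target's [M+H]⁺ area by that of its standard and convert the ratio to an amount using the calibration curve.
4. We will normalize to cell count and compare the two glucose conditions using these undesalted extracts.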